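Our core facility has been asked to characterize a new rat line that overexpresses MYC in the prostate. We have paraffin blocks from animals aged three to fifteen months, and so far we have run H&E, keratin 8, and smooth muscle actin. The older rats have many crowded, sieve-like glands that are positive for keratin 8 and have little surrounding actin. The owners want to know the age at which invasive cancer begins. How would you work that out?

Dating cancer from the disappearance of actin could put onset too early. In MYC-driven mice, sieve-like (cribriform) glands are often almost bare of muscle yet remain in situ, with basal cells still present. Keratin 8 cannot help, because it marks precursors and carcinoma alike.

I would run p63 or keratin 5 on adjoining sections, using benign rat glands to verify the antibody. Examine every bare border for flattened basal cells. Date definite carcinoma from lesions that meet two conditions together: they infiltrate stroma or fat, and basal staining is wholly absent, including on a deeper cut.

Give a separate onset age for apparent microinvasion, meaning small nests entering stroma through gaps in the actin, and state whether they retain basal cells. Look hardest around cribriform glands. In mice, the nests originate there and have milder nuclear changes than prostatic intraepithelial neoplasia.

These criteria rest on descriptions of FVB mice, so they need revalidating in rats. Read a pilot set spanning your ages with and without the basal stain, review disagreements with a pathologist, and then fix your definitions.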